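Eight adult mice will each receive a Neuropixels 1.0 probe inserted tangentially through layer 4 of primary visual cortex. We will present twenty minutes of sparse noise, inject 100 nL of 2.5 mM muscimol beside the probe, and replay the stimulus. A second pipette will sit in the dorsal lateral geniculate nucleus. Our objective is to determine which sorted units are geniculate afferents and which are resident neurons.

Layer 4 electrodes pick up both somatic spikes and smaller signals from branching geniculate axons. Muscimol almost abolishes the former but can also cut the latter by around 80%. Classification by preserved rate would therefore miss genuine afferents.

**Waveforms.** Low amplitude, multiple peaks, wide spread and multiunit labels will not justify rejection. We will average up to 50,000 raw spikes per cluster, correct sampling offsets, and clip displays near 5 µV. Candidates must show a second peak lasting more than 1 ms over more than ten channels.

**Residual activity.** We will repeat muscimol if necessary until neighboring cortical neurons are nearly silent. After excluding altered waveforms, we will calculate retained fraction as post-muscimol rate over baseline rate. Candidates clearly exceeding their same-session neighbors will be putative afferents, with no fixed cutoff. Contradictory evidence will leave a unit unassigned.

**Confirmation.** Geniculate tetrodotoxin (100 nL, 100 µM) will follow, and putative afferents that cease firing will count as confirmed. Because other laboratories' findings are mixed, we will use these units to check how much muscimol suppresses axons in our hands.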